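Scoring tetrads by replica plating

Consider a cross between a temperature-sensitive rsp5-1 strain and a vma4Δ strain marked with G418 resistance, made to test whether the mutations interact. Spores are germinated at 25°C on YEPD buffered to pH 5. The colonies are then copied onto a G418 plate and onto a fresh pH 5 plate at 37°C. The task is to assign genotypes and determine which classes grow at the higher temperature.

Scoring every colony that grows at 37°C as RSP5 would misclassify the rsp5-1 single mutants, because pH 5 YEPD suppresses their temperature sensitivity. Expect wild type and both single mutants to grow, and only rsp5-1 vma4Δ to grow very poorly. Identify rsp5-1 among the G418-sensitive spores on unbuffered YEPD at 37°C, and confirm the allele in resistant spores by sequencing. Then judge the double mutants against both single mutants on the buffered plate. Evidence for suppression is limited, so include the rsp5-1 parent on both media as a check.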